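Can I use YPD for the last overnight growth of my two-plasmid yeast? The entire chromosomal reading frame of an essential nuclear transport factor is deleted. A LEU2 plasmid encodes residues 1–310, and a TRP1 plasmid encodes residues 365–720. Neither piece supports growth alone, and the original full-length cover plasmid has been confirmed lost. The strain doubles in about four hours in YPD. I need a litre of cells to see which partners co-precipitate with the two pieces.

Compare the coding ranges first, because they decide the answer. Yours end at 310 and resume at 365, so the fragments do not overlap, and codons 311–364 are nowhere in the cell. You can go ahead with YPD.

Rich medium causes trouble when two plasmids share a segment of the split gene. Recombination there can restore the complete reading frame, after which one plasmid becomes dispensable and healthier cells may spread overnight. For those strains, you select for both markers throughout and blot each preparation for full-length protein.

Your cells cannot rebuild the original gene, even if the vector backbones recombine, because neither the chromosome nor a cover plasmid can supply the missing sequence. Since each piece is required, viability keeps both present.

Inoculate from a fresh starter and grow at 30°C, treating your control identically. The time needed is the doubling time multiplied by log2(target OD/starting OD), so going from 0.05 to 0.8 will take you about sixteen hours. Harvest in logarithmic phase and run your usual input and precipitate blots.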